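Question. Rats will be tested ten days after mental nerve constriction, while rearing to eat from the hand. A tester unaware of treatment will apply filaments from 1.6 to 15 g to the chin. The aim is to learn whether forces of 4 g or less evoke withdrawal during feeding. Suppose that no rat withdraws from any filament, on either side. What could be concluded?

Model answer. Observer bias is the obvious concern, but the tester is blinded.

The series stops at a strength chosen for another site, and any test that stops early lumps weak responders together with nonresponders. That may well happen here. Feeding rats have chin thresholds averaging about 16–32 g, so measuring those requires filaments up to 40 g. It also requires each side's own baseline, because a rise on the uninjured side can imitate hypersensitivity.

Both problems, however, concern thresholds far above the forces in question. Whether a rat would flinch at 20 g or 35 g, it did not flinch at 4 g, and no comparison between sides is involved. The series is adequate as it stands. Conclude that, on this day and during feeding, forces of 4 g or less do not evoke withdrawal.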